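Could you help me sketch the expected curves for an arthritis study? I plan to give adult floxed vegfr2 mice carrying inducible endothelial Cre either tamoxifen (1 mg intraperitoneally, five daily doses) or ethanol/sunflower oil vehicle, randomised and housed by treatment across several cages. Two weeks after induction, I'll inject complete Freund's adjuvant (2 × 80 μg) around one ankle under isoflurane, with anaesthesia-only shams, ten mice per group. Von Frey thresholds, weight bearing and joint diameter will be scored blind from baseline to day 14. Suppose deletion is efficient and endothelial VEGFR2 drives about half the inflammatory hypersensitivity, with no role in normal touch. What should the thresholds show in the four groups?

Tamoxifen and deletion go together in this design, so the first consideration is whether the drug could still affect sensitivity. Each dose is roughly 40 mg/kg, and tamoxifen and its active metabolites have half-lives of roughly a day or less in mice. Even allowing for slow release from oil, two weeks should leave a small fraction of peak exposure, while the deletion persists. A lingering effect large enough to halve adjuvant hypersensitivity is unlikely. Baselines and tamoxifen shams would reveal altered normal touch, although formally excluding an effect on inflammation would take tamoxifen-treated Cre-negative mice.

A measurement floor could also hide protection if both inflamed groups responded to the weakest filament. With rough baselines of 1 g, inflamed thresholds of 0.2 to 0.4 g and filaments extending below 0.02 g, there should be ample room.

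All four groups should therefore start together, and the vehicle and tamoxifen sham curves should overlap and stay roughly flat. In vehicle mice given adjuvant, the threshold on the injected side should fall within one to three days and remain low through day 14, perhaps with some recovery. Tamoxifen mice given adjuvant should fall about half as far. As an illustration, shams at 1.0 g and inflamed controls at 0.3 g would put inflamed knockouts near 0.65 g, or about 0.55 g if the effect is halved on a logarithmic scale. The expected pattern is partial protection with unchanged normal touch.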